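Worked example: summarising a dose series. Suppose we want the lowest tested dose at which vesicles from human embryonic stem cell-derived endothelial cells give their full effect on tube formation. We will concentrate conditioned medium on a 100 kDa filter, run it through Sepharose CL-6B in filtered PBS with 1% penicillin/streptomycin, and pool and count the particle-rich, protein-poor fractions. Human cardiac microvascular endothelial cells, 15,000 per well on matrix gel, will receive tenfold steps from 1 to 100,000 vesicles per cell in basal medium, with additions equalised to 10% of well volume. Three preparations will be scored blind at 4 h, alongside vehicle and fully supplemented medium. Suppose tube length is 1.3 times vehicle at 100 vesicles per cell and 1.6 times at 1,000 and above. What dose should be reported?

Report 1,000 vesicles per cell, which is 15 million vesicles per well, as the lowest tested dose giving the full effect.

Tube length at this dose is 60% above vehicle, and adding ten or a hundred times more gives no further gain. At 100 vesicles per cell the increase is 30%, only half the maximum. Because the steps are tenfold, the plateau could begin anywhere above 100 and up to 1,000, which is why we say "lowest tested dose".

We might ask whether something toxic in the preparation holds down the upper doses and creates a false plateau. To do so, its harm would have to cancel the extra benefit almost exactly at both 10,000 and 100,000 vesicles per cell. Toxicity increasing over a hundredfold range would be expected to bend the curve downwards, and this curve stays flat. The column also removes most soluble protein and small molecules, while equal addition volumes give every dose the same PBS and antibiotic, with the latter at only a tenth of its usual culture concentration. Saturation of the response is the sensible reading.

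We would plot all three preparations against log dose, with vehicle and fully supplemented medium for reference, and write: "Vesicles increased tube length at 4 h to a maximum of 1.6 times vehicle, first reached at 1,000 vesicles per cell."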